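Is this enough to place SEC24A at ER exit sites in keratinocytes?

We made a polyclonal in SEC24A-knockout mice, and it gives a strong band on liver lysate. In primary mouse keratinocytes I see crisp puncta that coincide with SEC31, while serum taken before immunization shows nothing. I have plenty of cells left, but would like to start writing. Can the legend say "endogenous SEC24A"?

Best answer: Not yet. Liver cannot tell you what keratinocytes express. Blot your own cells beside liver for SEC24A, B, C and D, with purified standards so that you can compare amounts. All four occupy exit sites, so if A is scarce, a plentiful paralog could produce those puncta. Your knockout mice kept the other three, but immunization can break tolerance to them, which the earlier bleed would miss.

Then stain wild-type and SEC24A-null keratinocytes identically. If puncta remain, deplete the paralogs to find their source. Meanwhile, write "the antiserum labels exit sites."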